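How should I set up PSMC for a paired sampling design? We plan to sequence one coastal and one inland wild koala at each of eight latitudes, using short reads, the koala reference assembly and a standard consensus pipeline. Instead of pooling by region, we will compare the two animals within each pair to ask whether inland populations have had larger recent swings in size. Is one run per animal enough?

Run every animal three times, with `-p "4+25*2+4+6"`, `-p "2+2+25*2+4+6"` and `-p "1+1+1+1+25*2+4+6"`, keeping everything else fixed. The first is the default, which groups the four youngest intervals, and the others divide that group.

With a single run, an artificial spike in one partner would look like the very swing you are seeking. Dividing the group for everyone does not solve this, as some koalas lose a spike that way while others gain one. You need the default run to see which has happened.

Overlay each animal's curves. If they match and have no spike, use the default. If a peak shows up under only some patterns, give it no biological meaning and take the curve with the least extreme single-interval peaks, without penalizing broad rises. That choice is workable, though nobody has shown it to be more accurate than a common pattern. If a spike survives all three, inspect data quality and leave that period open.

Publish your rule, choices and alternative curves. Count a coastal-inland difference only when it is also there with both partners on the same pattern.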